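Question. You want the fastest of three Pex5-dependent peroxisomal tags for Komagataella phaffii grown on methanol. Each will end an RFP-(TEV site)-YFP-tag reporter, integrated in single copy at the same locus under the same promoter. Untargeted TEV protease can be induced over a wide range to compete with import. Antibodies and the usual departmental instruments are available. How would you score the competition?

Model answer. Unequal expression is the obvious concern, but the shared locus, copy number and promoter largely dispose of it. The harder issue is that the race ends at a membrane which admits folded proteins with their partners. Wherever an enzyme can cross a boundary attached to its substrate, the reaction may continue on the far side, and the amount of product no longer says which event came first.

In budding yeast, TEV protease probably enters peroxisomes this way, and tags differing about tenfold in import before cleavage can look alike on blots. In Komagataella this is only a suspicion, but it would make import seem too slow and could conceal the best tag.

I would therefore score the location of RFP, which stays cytosolic if severed before import and is peroxisomal otherwise. I would titrate protease about a hundredfold, include a protease-free control, and take confocal images at a shared level where both red pools are measurable. Using YFP to outline peroxisomes, I would rank tags by the background-corrected ratio of peroxisomal to cytosolic RFP brightness, keeping growth conditions identical so that peroxisome volumes are comparable. Different ratios alongside equal cleavage would show that blots mislead in this yeast too.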